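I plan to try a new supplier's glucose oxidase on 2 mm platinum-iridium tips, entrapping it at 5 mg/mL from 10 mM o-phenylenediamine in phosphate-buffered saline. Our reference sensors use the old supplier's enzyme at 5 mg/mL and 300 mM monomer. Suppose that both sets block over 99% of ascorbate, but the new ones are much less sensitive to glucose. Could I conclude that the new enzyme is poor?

Best answer: You would be changing the catalyst and the conditions that capture it together, with equal sealing as your evidence that the coatings are equivalent. But a self-sealing coating can reach the same tightness while enclosing very different amounts of active material.

Your ascorbate figures thus can't clear the deposition of blame. The new enzyme gets the dilute bath, which may handicap it enough for you to reject a good supplier.

Monomer concentration can strongly govern active loading. Dilution from 300 to 10 mM can alone reduce sensitivity some fiftyfold and hardly touch blocking, although there is more enzyme per monomer. By contrast, a fivefold cut in enzyme at 300 mM can go unnoticed. The literature is mixed, so check this on your own tips.

Deposit both enzymes at both monomer concentrations, with several electrodes each, and compare glucose calibrations. If monomer is responsible, the old enzyme should also suffer at 10 mM. Judge the suppliers only at matched monomer concentration, and compare their activities in solution too.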